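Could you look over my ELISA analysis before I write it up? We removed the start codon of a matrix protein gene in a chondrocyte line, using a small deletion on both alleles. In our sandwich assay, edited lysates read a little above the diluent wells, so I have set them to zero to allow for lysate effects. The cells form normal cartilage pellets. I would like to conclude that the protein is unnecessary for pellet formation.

Hold that conclusion until you have tested a line with the whole gene deleted. Losing the start codon can still permit translation, probably from a later in-frame ATG, and the leftover protein might support your pellets. Up to about a tenth of normal is plausible, though the evidence is limited to one protein and genes will differ.

First, check your existing line's mRNA by qRT-PCR, and see whether the predicted shorter product retains both the capture and detection epitopes. Try a second antibody pair if available.

Next, make the deletion, confirming the locus structure and the absence of transcript. Put replicate wild-type, edited and deletion lysates on one plate at equal total protein. With their mean readings in the linear range as W, M and N, the fraction remaining is (M − N)/(W − N). Your zero stands if M and N are indistinguishable. Grow pellets from the deletion line too.

For now, subtract only independently measured assay background and write "strongly reduced expression, with possible residual protein."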